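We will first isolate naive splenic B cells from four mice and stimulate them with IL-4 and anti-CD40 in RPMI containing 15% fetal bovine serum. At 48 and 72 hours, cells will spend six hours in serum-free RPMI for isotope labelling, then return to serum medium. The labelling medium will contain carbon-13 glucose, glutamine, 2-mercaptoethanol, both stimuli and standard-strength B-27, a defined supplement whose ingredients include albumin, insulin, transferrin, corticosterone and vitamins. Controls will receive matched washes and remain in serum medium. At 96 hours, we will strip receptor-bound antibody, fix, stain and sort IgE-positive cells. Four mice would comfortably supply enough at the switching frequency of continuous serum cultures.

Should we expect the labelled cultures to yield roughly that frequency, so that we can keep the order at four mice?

Switching to IgE needs sustained IL-4 and CD40 signalling and several rounds of division, so I first wonder whether the labelling periods interrupt either. Both stimuli remain present. The two periods total twelve of 96 hours, and the cells keep glucose, glutamine and 2-mercaptoethanol, while albumin, insulin and transferrin cover much of the short-term support that serum gives. Carbon-13 glucose is metabolized essentially like ordinary glucose. Even if cycling slowed by a quarter during both periods, that would cost three hours, well under one division.

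Could the corticosterone kill the cells or suppress switching? Standard B-27 supplies it at tens of nanomolar, within the physiological range for a mouse, and albumin binds some of that. By 48 hours these cells are activated and receiving strong survival signals from both stimuli. Glucocorticoids also tend to favour IL-4-driven IgE production. I cannot make a substantial loss out of two brief exposures.

What about the vitamins? Ordinary B-27 contains retinyl acetate, and retinoic acid can inhibit IgE switching. However, the ester must be hydrolysed and then oxidized twice to become that active compound, and medium with 15% serum already supplies vitamin A continuously. The cells are thus briefly exchanging one source of precursor for another, after two days of induction, which is quite unlike sustained treatment with retinoic acid.

Might handling or staining mislead? Extra washes can lose some cells, but should not preferentially remove switched ones, and the controls receive the same washes. Stripping removes IgE held on CD23, so passive coating should not inflate either group. The last labelling period also ends at 78 hours, leaving eighteen hours in serum before harvest.

Yes, I would expect roughly the switching frequency of the continuous serum cultures. I am reasonably confident, since none of these effects looks large enough to use up a comfortable margin in cell numbers. Keep the order at four mice and go ahead as planned.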